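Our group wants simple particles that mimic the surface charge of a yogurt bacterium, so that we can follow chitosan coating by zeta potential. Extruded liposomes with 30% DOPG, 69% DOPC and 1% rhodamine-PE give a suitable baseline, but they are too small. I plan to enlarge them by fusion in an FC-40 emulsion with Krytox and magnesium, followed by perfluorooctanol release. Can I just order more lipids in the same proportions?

You will probably need much less DOPG in the mix. It survives that enlargement process about three times as well as your other two lipids, so your recipe could yield membranes that are more than half DOPG, with a more negative baseline.

Make one small batch first, and submit samples from before and after enlargement for LC-MS with internal standards. Work out after/before for each standardized lipid signal, and scale those ratios so that DOPG equals 1. Divide each desired percentage by its scaled ratio, then normalize the total to 100. If DOPC and dye both come out at one third, you would mix 12.5% DOPG, 86.25% DOPC and 1.25% dye.

Treat that recipe as unproven, because retention may vary with composition. Try 9% and 16% alongside it, allow for fewer vesicles at lower DOPG, and analyze the products again before adding chitosan. Compare their zeta potentials with your extruded sample in identical buffer too, but let LC-MS decide, since traces of Krytox or magnesium could alter the charge.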